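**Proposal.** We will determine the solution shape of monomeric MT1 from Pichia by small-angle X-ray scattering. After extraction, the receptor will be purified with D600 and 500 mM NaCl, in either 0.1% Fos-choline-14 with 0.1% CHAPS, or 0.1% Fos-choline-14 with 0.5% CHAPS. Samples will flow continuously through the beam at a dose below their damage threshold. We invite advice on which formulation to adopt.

**Review.** Radiation damage would ordinarily be my first query, but the flow and dose deal with it. The formulations differ in whether the stabilising ingredient outweighs the dissolving one. Extra stabiliser sounds harmless, yet if it tolerates protein clusters when used alone, an excess can let them persist in a mixture. Incomplete removal of surrounding lipid is probably why.

The fivefold CHAPS formulation gives MT1 oligomers or aggregates. Because large particles scatter disproportionately, the apparent dimensions would be inflated, and a uniform oligomer might be modelled as one receptor with an enormous detergent belt.

Please adopt the equal-weight formulation. CHAPS preserves MT1 binding at 0.1%, and has no need to reach its critical micelle concentration of about 0.5% when Fos-choline-14 is there to form micelles. The proposal should also specify extraction in 0.25% Fos-choline-14 and 0.1% CHAPS, so that CHAPS is never in excess. Maintain 0.1% of each through affinity and size-exclusion chromatography, and confirm the size of the pooled monomers by negative-stain electron microscopy before using beam time.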